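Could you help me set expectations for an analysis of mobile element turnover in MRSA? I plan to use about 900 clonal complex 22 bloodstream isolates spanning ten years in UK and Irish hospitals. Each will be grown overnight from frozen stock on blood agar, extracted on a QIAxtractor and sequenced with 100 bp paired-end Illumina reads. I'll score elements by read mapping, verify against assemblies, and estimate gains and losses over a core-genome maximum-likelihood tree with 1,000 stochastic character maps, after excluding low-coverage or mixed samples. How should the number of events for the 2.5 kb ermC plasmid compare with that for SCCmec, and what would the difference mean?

The two elements are scored in the same isolates on the same tree, but they are inherited differently. SCCmec is integrated in the chromosome, rarely excises or transfers, and was acquired early in the dominant hospital lineage of this complex. The ermC plasmid replicates separately, can move by transduction, and is favoured intermittently by macrolide or lincosamide use.

Laboratory loss would not cancel between them, because it would mainly affect the plasmid and add false losses at the tips. However, small plasmids of this kind have many copies per cell, and an overnight culture involves only a few tens of generations. A false absence requires a plasmid-free founding colony or loss from nearly all the sampled cells, since partial loss still leaves ample reads. Occasional cases are possible, but explaining a large difference would take dozens. The plasmid's multiple copies also make it easy to detect by mapping, even if assembly is imperfect. Shared absences across clades would further support natural loss.

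Sampling is also unequal, because choosing MRSA largely excludes descendants that lost SCCmec, whereas nothing comparable excludes plasmid-free isolates. This lowers the SCCmec count and means that it cannot be read as an unbiased loss rate. It is unlikely to create the ranking, though, because closing the gap would require very frequent hidden cassette turnover, and independent reacquisitions would still tend to appear among the sampled MRSA.

The ermC plasmid should therefore show far more events, roughly tens to a hundred or more gains and losses, against zero to a handful for SCCmec. This would mean that SCCmec is largely inherited vertically within these MRSA, while the plasmid is repeatedly acquired and lost, making macrolide and lincosamide resistance much more changeable. The total turnover will be more reliable than its division into gains and losses, and the counts alone will not establish antibiotic use as the cause.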